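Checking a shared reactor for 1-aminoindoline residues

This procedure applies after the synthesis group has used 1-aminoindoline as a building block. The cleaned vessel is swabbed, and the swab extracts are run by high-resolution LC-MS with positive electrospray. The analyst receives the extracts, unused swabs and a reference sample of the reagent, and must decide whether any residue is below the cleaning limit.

1. Extract both m/z 135.0917 and 133.0760 separately, initially within ±0.003 Da. Easily oxidised amines can lose two hydrogens (2.01565 Da) and appear mainly as [M+H−2H]⁺. Monitoring only [M+H]⁺ could therefore pass a dirty vessel.

2. Give both ions equal standing at first. Dominance of the lighter ion rests on limited evidence from the 2-methyl relative, indapamide impurity C.

3. Record fresh standard in full scan at low collision energy, then spike blank swab extract. Quantify with the ion whose signal-to-noise ratio is reproducibly better there. The weaker ion may vanish at trace levels, so do not demand it.

4. Assign peaks by retention time, ideally running 1-aminoindole too, because its protonated molecule also gives 133.0760. Two traces that rise and fall together point to oxidation after the column. A peak elsewhere points to another substance.

5. Compare response and ion ratio across levels, matrices and the injection sequence, since variable oxidation would distort the calibration.

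6. When no amine appears, inspect 131.0604, the [M+H−4H]⁺ mass, because residues exposed to air may have oxidised further.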